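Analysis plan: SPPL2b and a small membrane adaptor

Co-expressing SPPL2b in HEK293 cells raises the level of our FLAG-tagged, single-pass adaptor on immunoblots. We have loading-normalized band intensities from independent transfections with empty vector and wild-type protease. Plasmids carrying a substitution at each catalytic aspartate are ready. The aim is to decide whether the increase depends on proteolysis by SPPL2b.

The deciding construct will be a PAL-motif mutant that cannot cleave but keeps both aspartates. Those aspartates may also bind and shelter an uncut adaptor, so both aspartate mutants could fail even if cleavage is irrelevant.

We will select a PAL substitution with normal expression and localization and no detectable cleavage of a known substrate. It will run beside vector, wild type, both aspartate mutants and an active mutant altered near an aspartate. For each mutant, we will report R = (mutant − vector)/(wild type − vector) with a confidence interval. Binding will be measured by co-immunoprecipitation, corrected for adaptor recovered.

The following rules are fixed in advance:

- R near one for any inactive mutant means proteolysis is unnecessary.
- Retention by the PAL mutant, with aspartate mutants losing both effect and binding, favors protective binding.
- Loss of the effect in all inactive mutants favors proteolysis if binding survives, and is inconclusive otherwise.

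Evidence for protective binding is narrow, so we presume neither mechanism. We will check mRNA and turnover before reporting stabilization.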